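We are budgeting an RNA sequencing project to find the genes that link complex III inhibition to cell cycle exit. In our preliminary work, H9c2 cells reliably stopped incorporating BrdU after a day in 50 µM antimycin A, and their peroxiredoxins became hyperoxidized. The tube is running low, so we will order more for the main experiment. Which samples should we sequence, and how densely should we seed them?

First save the remaining antimycin and test it beside two new lots, covering at least two suppliers. The sequencing design depends on whether they all cause arrest.

To see why, treat each expression profile as the response to respiratory blockade plus the response peculiar to that preparation. Antimycin is a fermentation product, and the second component can decide whether H9c2 cells stop cycling. Replicates from one tube share both components, so both yield convincing gene lists. Hyperoxidation can appear with or without arrest and cannot tell you which you have.

It follows that the pilot must change the preparation while keeping the blockade. Include vehicle and several doses, keep serum constant, verify inhibition by respirometry throughout, and score BrdU and nuclei for each lot.

If all lots arrest, sequence each with vehicle, ideally adding myxothiazol, and pursue shared changes. If any permits division despite blockade, revise the project's premise, because inhibition alone does not produce the exit you meant to explain.

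Seed sparsely enough for uninhibited growth, since the replacement may well give near-control density. The evidence for that expectation is limited, so let the pilot set the final number.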